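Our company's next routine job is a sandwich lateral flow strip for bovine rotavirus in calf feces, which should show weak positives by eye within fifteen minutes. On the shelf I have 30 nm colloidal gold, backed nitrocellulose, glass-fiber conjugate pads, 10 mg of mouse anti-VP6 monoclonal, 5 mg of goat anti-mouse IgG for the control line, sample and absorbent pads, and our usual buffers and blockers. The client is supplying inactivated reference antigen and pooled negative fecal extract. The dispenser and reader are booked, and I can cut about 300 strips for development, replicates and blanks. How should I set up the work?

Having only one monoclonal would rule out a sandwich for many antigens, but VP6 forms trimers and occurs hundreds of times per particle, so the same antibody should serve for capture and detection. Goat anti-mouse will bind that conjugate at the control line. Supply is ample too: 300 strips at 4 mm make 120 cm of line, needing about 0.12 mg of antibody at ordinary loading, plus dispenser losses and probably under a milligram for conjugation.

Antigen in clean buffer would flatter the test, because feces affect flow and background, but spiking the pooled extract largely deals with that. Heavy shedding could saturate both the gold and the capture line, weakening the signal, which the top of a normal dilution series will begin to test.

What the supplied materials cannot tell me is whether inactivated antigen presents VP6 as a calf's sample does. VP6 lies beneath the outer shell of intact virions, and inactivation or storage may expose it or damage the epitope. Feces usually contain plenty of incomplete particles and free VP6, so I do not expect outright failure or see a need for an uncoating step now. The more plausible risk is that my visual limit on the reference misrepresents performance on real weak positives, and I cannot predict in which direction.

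I will request a few confirmed positive feces to check that. Weak samples also raise the reverse of my heavy-shedding worry: what happens when detector greatly outnumbers antigen? Both antibodies want the same epitope and the gold has a head start, so fully coated antigen could pass the line uncaptured. Logic gives me that risk but not its size. Limited experimental evidence suggests that some such strips work best with very little conjugate, while those in other labs keep improving until background interferes. Masking remains an inferred explanation.

I will therefore use salt challenge just to set the scale, crossing 0.5, 1, 1.5 and 2 times the stabilizing loading with OD 0.5, 1, 2, 4, 6 and 8 at constant volume. Each combination gets two weakly spiked extracts and two blanks, using 96 strips. Fading as detector rises would suggest masking. The clearest fifteen-minute line with unaggregated gold and clean blanks goes forward to 150 strips of replicated dilutions and blanks, leaving 54 for range finding and real samples.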